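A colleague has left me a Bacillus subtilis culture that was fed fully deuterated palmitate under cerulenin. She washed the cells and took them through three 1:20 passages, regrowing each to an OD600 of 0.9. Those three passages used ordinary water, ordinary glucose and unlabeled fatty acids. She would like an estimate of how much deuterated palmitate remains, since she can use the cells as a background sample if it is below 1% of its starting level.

A dilution calculation counts only inherited molecules, so it holds when nothing replenishes them. It becomes unreliable when I am trying to clear native fatty acids from cerulenin-treated cells, which may go on making some. For that job I would allow five to eight passages, check each by GC/MS, and keep a control without fatty acids.

Here, though, the molecule being cleared is fully deuterated palmitate, and all three passages used unlabeled ingredients in ordinary water. The cells cannot build that molecule from those materials, however well or badly the inhibitor works. Whatever remains came over with the original inoculum.

I can therefore use the ordinary formula. The cultures returned to the same density each time, so the remaining fraction is 20^(-3), which is 1/8,000, or about 0.01% of the starting level. Any breakdown would only lower it. That is eighty times below her limit, so I will send her the figure as a calculated estimate and tell her to use the cells without further passaging.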